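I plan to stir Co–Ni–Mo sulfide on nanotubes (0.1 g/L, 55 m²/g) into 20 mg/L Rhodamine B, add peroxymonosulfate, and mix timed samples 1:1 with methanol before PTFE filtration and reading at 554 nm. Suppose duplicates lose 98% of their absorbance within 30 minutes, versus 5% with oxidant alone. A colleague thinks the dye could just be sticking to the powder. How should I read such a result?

Let's start with what reading colour after filtration assumes, which is that the solid holds only a small share of the dye. That can fail with activated carbon at high loading, and nanotubes do bind aromatic dyes, so we should check this powder's capacity.

Each litre contains 20 mg of dye and 0.1 g of solid, so 98% removal requires 196 mg/g. We have only 5.5 m² of surface for about 2.5 × 10¹⁹ molecules, leaving 0.22 nm² each. A Rhodamine B molecule covers roughly 1–2 nm², so a full monolayer would hold roughly 10–20% of the dye. We would need about five to nine layers everywhere, which is implausible for such a soluble dye. We also add methanol before filtering, which tends to release dye from both powder and PTFE.

We might also ask whether methanol stops the reaction. It scavenges sulfate and hydroxyl radicals well, but leaves peroxymonosulfate and some non-radical pathways active. Filtering and reading promptly keeps this a small timing error, and any extra bleaching would still be oxidation.

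So we should read the result as mainly catalyst-activated oxidation of the dye, with oxidant alone contributing about 5% and adsorption a minor share. A powder-only run with the same methanol workup would put a number on that share for your colleague, but is very unlikely to change the conclusion. The loss at 554 nm shows destruction of the chromophore, while a claim of mineralisation would need organic carbon measurements on methanol-free samples.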